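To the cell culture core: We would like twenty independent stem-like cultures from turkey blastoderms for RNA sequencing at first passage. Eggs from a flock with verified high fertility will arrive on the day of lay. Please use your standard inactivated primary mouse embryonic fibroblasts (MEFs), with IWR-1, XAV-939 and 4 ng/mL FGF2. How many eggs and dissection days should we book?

Reply: Infertile or stale eggs are the usual worry, but your flock records and same-day delivery cover that. The booking depends more on carrying our house support cells over to an unfamiliar species. One cell type cannot be assumed to replace another in that role, and a mismatch can change the yield many times over.

With chicken embryos in this medium, MEFs give about one culture per ten embryos, whereas the STO line gives seven or more. The difference is unexplained and may not hold for turkey. If it does, your twenty cultures would take around two hundred embryos on MEFs, against thirty or fewer on STO.

Please book one pilot day first. We will divide two dozen embryos between MEFs and STO, the latter treated with 10 µg/mL mitomycin C for two hours, keeping both inhibitors and 4 ng/mL FGF2. Divide twenty by the better success fraction, and add a margin, to size your order. We will harvest promptly, as even the chicken cultures survive only several passages.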